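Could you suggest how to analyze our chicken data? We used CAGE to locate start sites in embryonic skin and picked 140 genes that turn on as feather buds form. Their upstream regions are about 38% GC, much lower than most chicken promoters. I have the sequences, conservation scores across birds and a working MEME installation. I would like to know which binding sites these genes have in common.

Plan on two backgrounds, because that choice may decide what you find. One matched to your DNA makes short AT-rich sites, including homeodomain sites, so unremarkable that real ones can go unreported.

Drop recent duplicates and search 200 upstream bases, then 500. Give MEME a model trained on a few kilobases around your starts, then repeat with one trained on all chicken promoters. Run Weeder too, mask the leading motif and search again. Keep the candidates from every run, as each can miss something.

Only then ask whether composition explains them. Scan for each motif and compare its count with 10,000 dinucleotide-preserving shuffles. Compare proximal hits with hits in an equal window just upstream, using a one-sided binomial test at probability 0.5. Compare conservation inside and outside sites by a one-sided rank-sum test. Adjust for the number of motifs, favor those passing everything, and inspect position plots before dropping the rest.

This advice rests on a single gene family, so see whether any sites already established for your genes come back.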